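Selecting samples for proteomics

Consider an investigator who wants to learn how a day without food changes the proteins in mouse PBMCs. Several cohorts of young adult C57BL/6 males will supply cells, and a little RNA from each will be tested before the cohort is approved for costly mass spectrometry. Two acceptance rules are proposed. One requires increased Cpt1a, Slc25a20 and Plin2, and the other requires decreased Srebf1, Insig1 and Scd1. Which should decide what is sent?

The second rule is the better starting point. The first relies on PPARα targets that mark fasting in human PBMCs. In these mice, a 24-hour fast lowers Plin2 and produces no clear gain in Cpt1a or Slc25a20. That rule could therefore exclude properly fasted cohorts and leave little to analyze. The three SREBP-1 pathway genes do decline, probably in response to falling insulin.

Since the pattern is not consistent across laboratories, the rule should be fixed after a local check of both panels. Sample the same animals fed and, a week later, fasted, at the same time of day. Establish that they lost weight and that blood ketones rose, confirm that the reference genes are stable, and assay Srebf1 with Srebf1a primers. PPARα targets that rise in this check may also serve.

Apply the criterion to whole cohorts, because individuals differ in how strongly they respond. Where only the SREBP-1 panel performs as expected, send the cohorts in which its three genes fall, including those with flat Cpt1a or reduced Plin2.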